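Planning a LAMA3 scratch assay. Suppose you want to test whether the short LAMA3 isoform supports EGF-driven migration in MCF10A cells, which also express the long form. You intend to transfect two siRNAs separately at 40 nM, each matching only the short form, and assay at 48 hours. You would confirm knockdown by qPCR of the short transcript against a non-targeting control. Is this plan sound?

The plan needs more measurements. In these cells, an siRNA against one LAMA3 isoform can raise or lower another that it does not match, usually by less than the target moves.

1. Add primers for every other expressed isoform and a shared region. This matters most, because the short-form assay cannot reveal a sibling shift.
2. Run every assay for each siRNA, with mock and non-targeting controls, because different siRNAs can move siblings in opposite directions.
3. Sample at 40 nM and 48 hours, so that the RNA describes the migrating cells. Use three independent transfections with three technical replicates each to establish variation.
4. Include long-form and whole-gene knockdowns at the same dose in the scratch assay. These can expose isoform-specific phenotypes, although they cannot separate target loss from sibling shifts.
5. Let the siblings determine your claim. If they stay within control variation, report selective mRNA knockdown under these conditions. If they drop as far as the target, report whole-gene knockdown. If they rise or drop less, report a skewed ratio and retain their change as a possible cause of altered migration.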